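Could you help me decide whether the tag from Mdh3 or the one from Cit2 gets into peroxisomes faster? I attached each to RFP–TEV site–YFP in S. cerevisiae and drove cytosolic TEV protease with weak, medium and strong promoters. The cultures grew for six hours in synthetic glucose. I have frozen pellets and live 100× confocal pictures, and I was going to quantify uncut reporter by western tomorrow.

Rank the two tags by how much RFP ends up in peroxisomes. Your western could miss a tenfold gap, because imported reporter may still be cut, probably by protease that hitchhiked in. That explanation is indirect, so compare both readouts if you run the gel.

Choose one promoter leaving RFP measurable in both compartments. Locate peroxisomes with YFP and calculate B, their mean RFP brightness relative to cytosol after background removal. Taking their share of cell volume as 0.0085, the imported fraction is roughly 0.0085B/(0.0085B + 0.9915). The larger fraction identifies the faster tag.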